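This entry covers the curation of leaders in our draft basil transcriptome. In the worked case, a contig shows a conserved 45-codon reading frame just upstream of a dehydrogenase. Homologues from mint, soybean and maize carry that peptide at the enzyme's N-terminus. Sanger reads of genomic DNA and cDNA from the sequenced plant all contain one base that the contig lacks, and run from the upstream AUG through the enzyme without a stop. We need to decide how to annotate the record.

Curators usually reject an upstream ORF (uORF) that is joined to the main protein in distant species, a habit that can lose true regulators. The loss occurs when genes make both separate and fused splice forms. Around a quarter of a regulator's homologous transcripts may then be fused, which is why we normally compare the fused fraction with a calibrated plant cutoff of 0.3.

Here, both the DNA and the cDNA have a continuous frame. The separate form exists only in the assembly, so ordinary rejection is correct.

1. Inspect the traces at the extra base, because the correction rests on that call.
2. Insert the base and translate the contig again, since its omission created the apparent upstream stop.
3. Align the extended protein with its homologues to confirm that the N-termini correspond.
4. Annotate one coding sequence and remove the uORF entry. No calibration or reporter assay is needed, because there is no separate uORF to assess.
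5. File the traces with the record so that the next assembly can be checked against them.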